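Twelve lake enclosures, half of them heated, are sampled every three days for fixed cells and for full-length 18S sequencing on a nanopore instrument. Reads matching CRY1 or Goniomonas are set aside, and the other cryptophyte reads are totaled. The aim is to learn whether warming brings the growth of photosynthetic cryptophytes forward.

Nothing in these reads, however long, records a chloroplast. Let P be pigmented cells and H be colorless cells classified with them. With gene copies per cell a and b, and total community copies T, the retained read share is roughly (aP + bH)/T.

Setting aside CRY1 and Goniomonas leaves H, which can apparently be large and may itself respond to heating. One sum cannot determine P. Therefore, score probe-labeled cryptophytes microscopically in every sample and plot P = cryptophyte concentration × fraction with plastids. Evidence about H is scant, so count colorless cells as well.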